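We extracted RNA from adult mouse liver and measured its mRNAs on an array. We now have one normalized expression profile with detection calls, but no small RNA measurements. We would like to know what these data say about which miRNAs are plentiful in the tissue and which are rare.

Write a gene's log expression as its own baseline minus miRNA repression. An abundant miRNA can make the second term large, pulling its targets down. As abundance falls, that term approaches zero, and further scarcity changes almost nothing. Unshifted target sets plausibly sit near this floor already. Raised sets may instead differ in baseline: they tend to have long, GC-poor 3′UTRs, although causation is unproven. An inverse abundance scale therefore fails at its upper end. Lowered targets suggest abundance, but miRNAs with raised targets are not detectably scarcer than those with unshifted targets.

It follows that you should test downward only. Keep detected genes and assign conserved TargetScan targets to seed families, requiring more than 50 per family. Against all expressed predicted targets, run one-sided Wilcoxon rank sum and Welch tests on log expression. Also divide each family's target count below the background median by its count above. Shortlist families passing at least two criteria, using p < 0.1 and a similar number of top ratios. Treat these as candidates, and label all others "no detected repression."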